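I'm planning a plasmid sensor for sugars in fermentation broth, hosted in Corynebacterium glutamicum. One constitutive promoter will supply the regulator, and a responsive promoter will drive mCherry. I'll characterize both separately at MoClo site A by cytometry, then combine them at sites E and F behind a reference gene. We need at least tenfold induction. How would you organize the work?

First find out whether your promoters tolerate the move. On E. coli plasmids, swapping the four-base assembly scar upstream can change some promoters' expression more than tenfold. That isn't established for your host or parts, but it could ruin a design based on site A values.

Build each reporter in its original and intended positions in one backbone, including the real upstream neighbor. Measure triplicates against a nonfluorescent blank. Test the responsive promoter with its regulator, with and without sugar. This tells you whether the move matters, though not why.

If the shifts are acceptable, try the layout as drawn. Otherwise, borrow the remedy that works in E. coli, treating it as a trial here. For every promoter, set a fluorescence target and introduce 36 random bases just after the scar. Use inverse PCR and blunt ligation, with 18 degenerate 5' bases on each of two phosphorylated primers. Screen about 200 clones per promoter, then retest and sequence matches and move each spacer with its promoter.

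On either route, approve the sensor once the complete plasmid delivers tenfold induction.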